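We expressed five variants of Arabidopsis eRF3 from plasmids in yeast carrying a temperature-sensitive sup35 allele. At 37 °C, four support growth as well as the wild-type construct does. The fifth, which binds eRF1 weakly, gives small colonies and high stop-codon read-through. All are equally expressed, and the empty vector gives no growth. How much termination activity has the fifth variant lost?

Termination depends on eRF1 pairing with working eRF3. Heat may inactivate the host's eRF3 while leaving it able to bind. At equilibrium, each protein occupies eRF1 in proportion to its free concentration divided by its dissociation constant. For mutant M and resident R, this gives:

Mutant's share of bound eRF1 = (M/Km)/(M/Km + R/Kr).

Raising Km lowers that share despite equal expression, so these data cannot establish an intrinsic defect even at 37 °C. Setting R to zero removes the competition.

Therefore, shuffle the same constructs into a sup35 deletion strain and confirm by blot that yeast eRF3 is gone. At 37 °C, remeasure growth and percent read-through, which is 100 × (firefly/Renilla for stop)/(firefly/Renilla for sense). Recovery specific to the weak binder suggests competition, while any remaining defect is its own.

Retest the four good growers too, because a resident protein that self-assembles can hide defects in mixed complexes. Evidence for competition is limited and labs disagree, so let the comparison between your two hosts decide.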